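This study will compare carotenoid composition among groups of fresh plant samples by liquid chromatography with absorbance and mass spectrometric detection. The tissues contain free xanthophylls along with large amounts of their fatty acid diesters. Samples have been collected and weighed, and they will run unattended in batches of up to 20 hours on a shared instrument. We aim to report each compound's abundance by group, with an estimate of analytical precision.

The autosampler will be set to 20 °C, and this setting will be confirmed before every batch. Customary chilling could be our largest error. At 10 °C, a diester such as zeaxanthin dipalmitate can lose around half its signal in six hours, even with methyl tert-butyl ether (MTBE) in the solvent. It probably crystallizes, which neither amber vials nor antioxidants prevent.

1. We will extract about 80 mg of tissue per mL of 2:1 ethanol:hexane to avoid saturation, including 0.1–0.2% butylated hydroxytoluene to control oxidation.
2. We will partition with water and hexane, re-extract with hexane, dry the pooled organic layers under nitrogen, and store them dry at −20 °C.
3. Immediately before analysis, we will dissolve each residue in one volume of MTBE, add two volumes of ethanol, and filter, starting with 0.9 mL in total per 50 mg of tissue. Where one ester dominates, we will also inject a tenfold dilution to avoid saturating the detector.
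4. Before assessing repeatability, we will inject the most concentrated extract at loading and hourly for 20 hours. For each compound, we will regress area on time and report 100 × slope / intercept as percent drift per hour.
5. If diesters fall while free xanthophylls hold, we will inspect absorbance at 450 nm, where a matching fall argues against ionization drift. We will then bring the vial to room temperature, mix, and reinject. Recovery supports precipitation and will prompt a warmer tray, dilution, or more MTBE as peak shape allows, followed by retesting.
6. With drift removed, we will set separate trend and scatter limits from our own replicates. We will not assume 5% precision, since mass spectrometric areas may scatter by 20% or so, and absorbance generally by less.

Losses will probably depend on the ester, concentration, solvent, and matrix, and stability beyond about a day is unestablished. Any new tissue or longer batch will require repeating step 4.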